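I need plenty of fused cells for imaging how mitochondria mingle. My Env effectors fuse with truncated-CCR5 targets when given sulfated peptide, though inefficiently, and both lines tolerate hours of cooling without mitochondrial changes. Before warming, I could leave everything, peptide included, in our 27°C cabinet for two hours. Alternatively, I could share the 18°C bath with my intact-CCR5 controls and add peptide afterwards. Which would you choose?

Cold damage to mitochondria is the obvious worry, but you already know that your lines tolerate cooling.

What matters more is that the second option puts two different systems through a step tuned to one of them. Whenever working ranges differ, the system further from its optimum underperforms. Neuroscientists meet this when comparing real and simulated navigation neurons: analysing only the most active moments brings out the pattern in recordings but obscures it in simple simulations, probably by concentrating noise.

Your shared bath would be that selection rule. The controls would fuse well, the truncated targets would give few cells to image, and you might abandon a workable system.

Take the first option. Truncated CCR5 appears to engage Env over hours, and only once peptide is bound, so a hold without peptide leaves the slow work undone. It also engages poorly at 18°C, although that evidence comes from an Env that needs no peptide. Add 200 μM peptide at mixing, check that 27°C still prevents fusion in your cells, and hold for two hours. Keep the intact controls in their bath. Then move everything to 37°C for two hours, with the peptide left on.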